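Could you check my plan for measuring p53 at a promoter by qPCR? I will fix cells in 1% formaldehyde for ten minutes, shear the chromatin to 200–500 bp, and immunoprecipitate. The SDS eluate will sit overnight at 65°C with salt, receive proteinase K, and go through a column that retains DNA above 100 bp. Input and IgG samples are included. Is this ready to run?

Losing short fragments on the column is the usual concern, but yours are comfortably above its cutoff.

You are also counting on processing to dislodge something, and anchored material can be surprisingly persistent. Fluorescent proteins fused to membrane channels, for instance, still outline neurons after ethanol and xylene. Closer to home, p53 mildly fixed with glutaraldehyde keeps short duplexes through cold SDS gels, so detergent alone can't be trusted to free its DNA.

For that to happen, though, the fixed protein must still be there to hold it. Your overnight heating reverses formaldehyde crosslinks, and the protease digests the protein. These are the established conditions for releasing immunoprecipitated DNA, so run the plan as written.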